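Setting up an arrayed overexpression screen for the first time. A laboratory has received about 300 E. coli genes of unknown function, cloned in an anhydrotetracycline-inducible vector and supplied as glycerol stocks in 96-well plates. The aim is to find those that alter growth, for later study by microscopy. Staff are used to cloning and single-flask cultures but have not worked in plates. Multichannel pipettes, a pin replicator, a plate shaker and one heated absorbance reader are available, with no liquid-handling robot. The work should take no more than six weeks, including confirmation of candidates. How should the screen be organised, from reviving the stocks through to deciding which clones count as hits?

Screen every clone with and without aTc by growth curve, twice independently, then confirm candidates after retransformation. Allow week one for revival and practice, weeks two and three for screening, four and five for confirmation, and six for slippage and first microscopy.

Pin the stocks into 150 µL LB with antibiotic, grow overnight and freeze two working copies in 15% glycerol. Sterilise the pins between plates with bleach, water and ethanol, letting them dry fully. Rearray into five plates using the inner 60 wells, or six once you include about six scattered empty-vector controls per plate. Fill the outer wells with medium to limit evaporation and serve as blanks. First run a plate of empty vector alone to reveal pipetting noise and position effects.

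Also pilot the induction time, because aTc added at inoculation can slow even empty-vector cells and hide real hits. Your host and vector may differ, so add 100 ng/mL to empty-vector wells at inoculation or at cuvette-equivalent OD600 0.1, 0.25 or 0.5. Choose the earliest that leaves growth unchanged, since late induction can miss mild effects. If all slow it, lower the dose.

For each run, dilute fresh overnight cultures about 1:200 into 150 µL, adding aTc or solvent at the chosen point. Read OD600 every ten minutes at 37 °C with shaking for eight to ten hours. Six plates, two conditions and two repeats make 24 runs, or twelve working days with one daytime and one overnight run, so start as soon as the pilot works. Pregrow evening plates on the shaker if inducing late. Swap the conditions between time slots on the repeat. Protect aTc from light, prewarm lids against condensation and include a known toxic clone if available. If reader time is tight, grow plates on the shaker at 37 °C and read them hourly instead.

Calculate the blank-subtracted area under each curve over a fixed window from induction, divide by the plate's empty-vector median, and take the induced to uninduced ratio. Call candidates when both repeats differ from the controls by more than three standard deviations and at least 20%. Also inspect curves for lysis, and keep clones that grow poorly uninduced, as leaky expression can hide the most toxic genes.

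Streak out the best 20 to 30, sequence their inserts and retransform fresh cells. Count as hits those showing a reproducible, dose-dependent effect in three independent transformants.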